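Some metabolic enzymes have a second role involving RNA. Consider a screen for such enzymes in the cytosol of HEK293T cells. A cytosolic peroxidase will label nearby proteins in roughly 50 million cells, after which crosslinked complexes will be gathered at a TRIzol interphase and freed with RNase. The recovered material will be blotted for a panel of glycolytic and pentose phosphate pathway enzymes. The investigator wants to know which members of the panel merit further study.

A screen can reveal only the proteins that its crosslinking step retains. Although 254 nm UV at 400 mJ/cm² is the familiar choice, mild formaldehyde recovers much more protein from HEK293T cells in this procedure. The larger yield still depends on RNase digestion, and the abundant non-binders histone H3 and actin remain unenriched. Screening with UV thus sacrifices signal without improving either measure of specificity.

Carry out the 1-minute peroxidase reaction first. Incubate the cells in 0.1% formaldehyde for 10 minutes at room temperature, and quench for 5 minutes with 125 mM glycine. Include a sample that receives no RNase, and probe for both non-binders along with the enzymes.

An enzyme recovered in this way is associated with RNA, but it could be attached by way of a neighboring protein. Repeating the capture with UV and an uncrosslinked control is a practical test of direct contact. Some formaldehyde hits pass it, although UV is inefficient enough that a true binder may not. For this panel, screen every enzyme with formaldehyde and send the leading candidates on to UV confirmation.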